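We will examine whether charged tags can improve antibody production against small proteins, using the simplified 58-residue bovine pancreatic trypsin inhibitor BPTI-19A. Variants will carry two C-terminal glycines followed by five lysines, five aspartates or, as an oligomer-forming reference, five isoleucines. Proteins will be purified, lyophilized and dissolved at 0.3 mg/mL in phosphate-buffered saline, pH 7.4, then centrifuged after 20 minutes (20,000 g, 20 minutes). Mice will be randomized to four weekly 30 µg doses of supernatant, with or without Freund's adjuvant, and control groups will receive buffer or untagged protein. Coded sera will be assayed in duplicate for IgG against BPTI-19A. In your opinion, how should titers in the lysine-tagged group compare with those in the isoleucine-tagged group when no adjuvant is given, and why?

I would expect the lysine-tagged group to have clearly lower titers than the isoleucine-tagged group, probably close to those for untagged protein.

BPTI-19A is a small, compact protein with few potential helper T-cell epitopes. As a soluble monomer it should leave the injection site quickly, be filtered by the kidney and cross-link B-cell receptors poorly. Without adjuvant, little compensates for these weaknesses.

Five lysines add positive charge at pH 7.4, which favors solubility and discourages self-association. Cationic tags can improve binding to cells and uptake, so a modest increase is possible, but the protein should remain essentially monomeric. Five isoleucines instead provide a hydrophobic patch through which molecules associate. The resulting oligomers display repeated copies of the BPTI surface, engage B-cell receptors more effectively and are more readily captured by antigen-presenting cells.

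Could centrifugation remove the very oligomers responsible for this advantage? A spin at 20,000 g for 20 minutes clears precipitate and large particles, but assemblies a few nanometers to a few tens of nanometers across sediment far too slowly to be removed appreciably. Even a cluster of ten of these molecules weighs only roughly 65 kDa, about the same as serum albumin. The tag would have to drive most of the protein into much larger particles to undo the comparison, and there is no particular reason to expect that of an oligomer-forming reference at only 0.3 mg/mL. The doses are also specified as 30 µg of the material remaining in the supernatant.

The isoleucine variant should therefore give the stronger anti-BPTI IgG response, although the size of the difference cannot be predicted reliably and individual mice may vary considerably.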